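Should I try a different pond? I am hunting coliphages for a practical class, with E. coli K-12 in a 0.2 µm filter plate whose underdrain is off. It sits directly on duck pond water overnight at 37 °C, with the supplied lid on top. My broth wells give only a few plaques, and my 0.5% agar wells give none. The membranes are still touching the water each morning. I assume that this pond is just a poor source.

Change the cover first. Under an ordinary lid, wells can shrink despite wet membranes, and poor broth yields with blank agar are what you would expect. After seeding, rub adhesive PCR film down around each well until no gap remains, keeping force off the filters. Phage entry needs no wicking, and the reduced air supply does not stop enrichment. Whether the film blocks evaporation, drainage or both is unsettled. Before blaming the pond, run a reservoir containing a known coliphage at 10^6 PFU/mL, and look for steady well volumes and titres well above the reservoir's.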